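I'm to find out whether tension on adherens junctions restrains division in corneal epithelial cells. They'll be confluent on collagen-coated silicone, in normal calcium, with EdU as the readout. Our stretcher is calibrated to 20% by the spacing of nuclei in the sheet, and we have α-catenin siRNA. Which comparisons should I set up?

The obvious fear is that strain won't reach the cells, but the calibration measures the sheet itself. What bothers me is that the force travels through one sensor to reach another. If both feed the same output with opposite signs, two real responses can add up to nothing.

Here the pull passes through matrix adhesions, where focal adhesion kinase (FAK) can encourage division. In squamous carcinoma cells this probably hides a junctional brake, even when focal adhesions are barely visible. I could wrongly declare corneal junctions indifferent to load. That's only a suspicion, since labs disagree, and junctional load stimulates some epithelia.

So I'll test the junctions with FAK inhibited, pairing static and stretched chambers for vehicle, inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. PF-573228, titrated from 10 µM, goes in two hours early and stays through eight hours of stretch, with EdU for the last two. Basal phospho-Tyr925 staining will check that stretch activates FAK and the drug stops it. A hidden brake should appear with inhibitor and vanish with knockdown.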